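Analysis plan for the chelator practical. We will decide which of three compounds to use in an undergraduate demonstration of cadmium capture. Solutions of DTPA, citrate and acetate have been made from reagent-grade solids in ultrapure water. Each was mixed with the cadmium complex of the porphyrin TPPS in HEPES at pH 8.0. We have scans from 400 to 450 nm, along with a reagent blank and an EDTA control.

We will compare each scan directly with the blank, scoring a gain at 414 nm with a loss at 432 nm as cadmium removal. Samples containing protein would need 0.1% SDS, because protein can bind the freed dye and shift its band toward that of the cadmium complex. These solutions contain only small molecules, so that masking cannot occur and the existing scans will serve. Provided the EDTA control responds, an unchanged spectrum will be recorded as no detectable removal under these conditions, which still allows for weak binding.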